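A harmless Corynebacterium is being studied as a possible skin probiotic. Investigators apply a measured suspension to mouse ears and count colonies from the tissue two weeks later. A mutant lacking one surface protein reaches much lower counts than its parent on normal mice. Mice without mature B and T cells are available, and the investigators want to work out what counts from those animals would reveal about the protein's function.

Consider how a count arises. Of D applied cells, a fraction f establishes and multiplies by a factor G. If the ear supports at most K cells, a simple model gives the burden as B = min(DfG, K).

Suppose the mutation reduces attachment r-fold, with no effect on immune evasion. The mutant's burden is then min(DfG/r, K). While both strains remain below K, their log10 gap is log10 r.

Removing lymphocytes can raise G. Once DfG/r reaches K, both strains yield K and the gap vanishes, although attachment is as poor as ever. Simply reusing the normal dose would thus make an attachment protein look like a defense against adaptive immunity. Lowering D brings the mutant below capacity and exposes the defect. Lowering it too far makes the parent fail as well.

This ceiling is a plausible but untested explanation, so find the useful doses experimentally.

1. Apply each strain to immunodeficient mice at the usual dose and at least one dose tenfold lower.
2. Select a dose that separates them while the parent colonizes reliably, well above detection. If none does, state the range covered.
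3. Confirm with about ten new animals per group, including a complemented mutant, and report all doses.
4. To estimate immunity's contribution, give both hosts the same doses. Compute gap = mean log10 parent count − mean log10 mutant count, and test the strain-by-host interaction at each dose. An undetectable mutant gives only a lower bound.
5. Sample normal ears before adaptive responses develop, since poor attachment should show early. Measure antibodies later. Their absence suggests failed establishment, provided the parent normally elicits them.

A persisting gap demonstrates a role outside adaptive immunity without excluding an additional role against it. Immune dependence becomes believable when equality holds near the parent's colonization threshold and the defect in normal mice develops alongside adaptive responses.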